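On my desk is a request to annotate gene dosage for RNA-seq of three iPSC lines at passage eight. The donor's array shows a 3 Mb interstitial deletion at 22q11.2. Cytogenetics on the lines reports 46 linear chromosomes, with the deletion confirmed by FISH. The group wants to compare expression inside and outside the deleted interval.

Ring chromosomes can tangle and break after sister chromatid exchange, which is why iPSCs carrying them need copy number measured at the harvest being studied. These lines have an ordinary interstitial deletion on a linear chromosome, so that mechanism doesn't apply. The donor's breakpoints are a sound basis for annotation. I'll label genes within the interval as one-copy and the flanking genes as two-copy, flag any that straddle a boundary, and go ahead with the expression comparison under our routine stem cell quality checks.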